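A compartment can be full because much is entering or because little is getting out. Consider cytochrome c, a protein that leaks from injured mitochondria. Among brain immune cells, a line with less leakage can hold more in its cytosol, probably because it ships less away in vesicles. Fullness alone says little about recent arrivals.

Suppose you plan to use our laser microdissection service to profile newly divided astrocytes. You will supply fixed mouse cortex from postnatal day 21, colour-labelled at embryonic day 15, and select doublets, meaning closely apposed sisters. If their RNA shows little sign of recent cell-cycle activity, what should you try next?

Your selection treats everything in a compartment as a new arrival. Here the compartment is the doublet population, entered by division and left by separation. With little getting out, you would mostly collect older pairs and mistake their profile for that of newborn cells.

Before ordering deeper sequencing, change the selection. Doublets account for about 20% of labelled astrocytes on days 4, 7 and 21, yet hardly any division remains by day 21. Sisters become less mobile, and many apparently never part. Collect between days 4 and 7, give the DNA-synthesis label EdU 24 hours before fixation, and pick EdU-positive sisters regardless of whether they touch. Send us a trial section to check RNA quality after staining.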